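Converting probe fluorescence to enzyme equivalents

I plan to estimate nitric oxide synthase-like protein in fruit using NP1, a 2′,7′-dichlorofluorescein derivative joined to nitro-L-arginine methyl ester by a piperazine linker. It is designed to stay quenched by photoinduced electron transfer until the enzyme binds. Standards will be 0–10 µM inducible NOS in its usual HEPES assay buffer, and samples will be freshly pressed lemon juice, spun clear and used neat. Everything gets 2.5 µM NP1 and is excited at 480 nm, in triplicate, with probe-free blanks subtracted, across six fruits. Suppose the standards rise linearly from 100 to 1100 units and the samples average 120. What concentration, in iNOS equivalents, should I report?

Your curve has a slope of 100 units per µM, so 120 units would convert to 0.2 µM. That only holds if free and bound NP1 behave the same in juice as in HEPES, and the main difference between them is pH.

Near neutrality I would have little concern about the dye, because dichlorofluorescein has a phenolic pKa of roughly 5 and stays in its bright form. Neat lemon juice, however, is around pH 2 to 2.5 and strongly buffered by citric acid. There the dye is almost entirely protonated, largely as neutral forms that absorb poorly at 480 nm. Protonating the piperazine can meanwhile switch off the electron transfer quenching without any enzyme being present. These effects oppose each other, but there is no reason for them to cancel. Your whole apparent signal is just 20 units above a baseline measured in HEPES, and a gap of five pH units could shift that baseline by far more. Probe-free blanks remove the juice's own fluorescence but cannot reveal a change in the probe.

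The acid also threatens binding itself. A NOS-like protein would normally sit in a near-neutral compartment, and pressing exposes it to vacuolar acid. It will probably unfold, and some may be lost in the pellet, so even fruit rich in the protein could read low. Neutralising the juice afterwards may restore the dye without recovering the protein.

You shouldn't report a concentration from these readings, either as 0.2 µM or as evidence that little is present. Extract fresh tissue into cold buffer strong enough to hold about pH 7.4, check the pH, and desalt into the standards' buffer. Then confirm recovery of spiked iNOS, measure NP1 in a protein-free filtrate for the baseline, and check that excess unlabelled L-NAME suppresses the signal. If those work, report the competable signal as iNOS equivalents, corrected for dilution.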